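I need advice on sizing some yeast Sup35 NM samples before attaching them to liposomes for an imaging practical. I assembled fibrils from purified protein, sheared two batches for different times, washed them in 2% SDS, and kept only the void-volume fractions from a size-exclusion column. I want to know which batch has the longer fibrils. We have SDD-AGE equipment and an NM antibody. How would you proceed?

Go ahead with SDD-AGE. Cross-linking before detergent is needed when samples, such as intact exosomes, may differ in small or SDS-sensitive oligomers that this gel misses. Your wash and column have removed those species, leaving the long SDS-resistant polymers that it handles well.

Incubate equal amounts of NM in the same SDS sample buffer at room temperature, run them side by side on one agarose gel, and immunoblot. Include a boiled aliquot to mark the monomer. The batch whose smear is centered nearer the wells has the longer fibrils.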